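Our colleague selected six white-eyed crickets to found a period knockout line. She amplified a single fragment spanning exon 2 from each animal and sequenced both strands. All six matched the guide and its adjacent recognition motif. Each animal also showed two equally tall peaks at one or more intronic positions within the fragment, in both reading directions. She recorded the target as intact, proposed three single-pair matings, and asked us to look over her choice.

Her reading is sound. A normal trace can mislead when a deletion removes a primer site, leaving just one chromosome to supply the sequence, and this strain can carry such a deletion across exon 2. Here, however, every founder is heterozygous within the very fragment that contains the target. Both chromosomes therefore amplified, and both carry the exon and the guide site. A carrier of that deletion would have shown only one allele. A separate dosage assay for exon 2 would add nothing, so she should set up the three pairs.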